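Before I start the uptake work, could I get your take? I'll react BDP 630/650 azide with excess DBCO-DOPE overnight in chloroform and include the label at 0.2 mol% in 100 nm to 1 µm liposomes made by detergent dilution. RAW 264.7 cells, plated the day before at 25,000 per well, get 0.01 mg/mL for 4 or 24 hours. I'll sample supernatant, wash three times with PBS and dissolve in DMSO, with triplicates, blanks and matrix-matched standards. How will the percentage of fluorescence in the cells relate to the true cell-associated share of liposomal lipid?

What catches my eye is that the click product goes into the liposomes without purification. Unreacted BDP azide is hydrophobic and could move into cell membranes on its own, making uptake look higher than it is. For that to matter, though, an appreciable share of the dye would have to escape the reaction. Strain-promoted cycloaddition is efficient, and with DBCO in excess at the usual roughly millimolar concentrations, overnight covers many half-lives. The dye is the limiting reagent, so essentially all of it should end up attached to lipid. What's left over is a little nonfluorescent DBCO-DOPE, which is too minor a component to change much.

That leaves you with a dye anchored by two long acyl chains, which exchanges slowly between membranes and should travel with the liposomes. At 0.2 mol% there should be little self-quenching, and DMSO disperses the label anyway, so the reading won't depend on whether it was in an intact liposome or an acidic endosome. Your matrix-matched standards take care of the difference in brightness between the supernatant and the cell extract. Since the label is mixed in at the same mole fraction throughout, it tracks lipid mass whether the particles are 100 nm or 1 µm.

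So I'd expect the percentage to match the cell-associated share of liposomal lipid closely, at both 4 and 24 hours. Subtract the blanks, convert each reading to an amount using its own standard curve and the full volume of that fraction, and divide the amount in the cells by the total in cells, supernatant and any washes you collect, or by the dose added. The result includes both internalised liposomes and those still bound to the surface after washing, which is just what cell-associated means.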